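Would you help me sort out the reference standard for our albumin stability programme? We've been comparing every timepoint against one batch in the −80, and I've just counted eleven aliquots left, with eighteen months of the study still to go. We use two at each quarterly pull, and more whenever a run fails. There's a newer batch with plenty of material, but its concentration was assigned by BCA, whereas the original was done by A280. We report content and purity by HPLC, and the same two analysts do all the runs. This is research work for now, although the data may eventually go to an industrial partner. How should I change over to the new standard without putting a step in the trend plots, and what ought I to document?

Bridge the two batches now, and assign the new one's content against the original by your HPLC method. Six more pulls need twelve aliquots, so you're already short. Don't use the BCA value, because its bias relative to A280 could put a step in your plots.

I'd spend four old aliquots on four independent runs, two per analyst, with triplicate preparations of both standards in each. Set acceptance criteria beforehand, for example a 95% confidence interval within ±1% on the mean response ratio, if your precision supports that. Cross-check by A280 with the original extinction coefficient, and compare impurity profiles, especially dimer. Area-percent purity shouldn't shift, since it doesn't depend on the assigned content.

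Run both standards at the next pull, calculate the results both ways, and switch if they agree. That leaves five old aliquots for drift checks and investigations. If they disagree, investigate before applying any correction. Prepare at least forty single-use aliquots of the new batch, split between two freezers.

Write a short, signed bridging report covering batch identities, storage history, both original concentration methods, acceptance criteria, raw chromatograms, the assigned value with its uncertainty, and the changeover date. Record which standard supported each result, mark the switch on the plots, and leave historical values unchanged, so that a partner can trace everything.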